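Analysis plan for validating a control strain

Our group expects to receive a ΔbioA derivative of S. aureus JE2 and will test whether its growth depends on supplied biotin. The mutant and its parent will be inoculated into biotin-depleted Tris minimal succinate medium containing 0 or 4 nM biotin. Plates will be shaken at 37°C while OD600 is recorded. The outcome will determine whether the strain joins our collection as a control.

The assay will stay at 37°C. That temperature can obscure a benefit in wild-type JE2, which makes its own biotin. In this medium, the wild type's doubling time is about a third lower with 4 nM biotin at 30°C, and not detectably lower at 37°C. Laboratories vary in that finding, so any future claim about the parent would need our own check at both temperatures.

Here the strain under test lacks a synthesis gene. Its need for biotin persists at the optimum, and a cooler run would add nothing to the decision.

Overnight cultures will be washed once and diluted to OD600 0.0001. Each strain and dose will occupy three 500 µL wells, read every 15 minutes for up to 40 hours. Growth will be scored as a sustained rise above uninoculated blanks. The parent should grow at both doses, showing that the medium is otherwise adequate.

We will accept the mutant if, at 37°C, it grows in every supplemented well and in none of the unsupplemented wells.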